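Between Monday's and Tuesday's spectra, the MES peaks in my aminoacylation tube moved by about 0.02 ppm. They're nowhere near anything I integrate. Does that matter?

No, it doesn't matter for your integrals. MES shifts depend on its protonation state, so near its pKa of about 6.1 the peaks move with small changes in pH. A change of 0.02 ppm suggests roughly a tenth of a pH unit or less, which is ordinary for an aminoacylation mixture as the activated amino acid hydrolyses.

You can confirm that from the spectra you already have. If every peak moved equally, it's just referencing. If the MES signals moved by different amounts, with those next to nitrogen moving most, it's pH, and downfield means slightly more acidic.

Carry on with the run and note the pH at the end. Only if you're measuring careful rates, or the total drift exceeds about 0.2 units, would I use more buffer next time.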